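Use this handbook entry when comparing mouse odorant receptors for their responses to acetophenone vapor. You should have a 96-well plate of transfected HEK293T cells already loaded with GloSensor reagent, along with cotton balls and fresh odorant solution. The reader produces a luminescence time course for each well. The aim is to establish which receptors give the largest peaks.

1. Keep 50 µL of loading medium in each well. Removing liquid to help the vapor through backfires, and 20 µL can shrink the peak by about two-thirds.
2. Match that volume across receptors and controls, because an underfilled well can mimic a weak receptor.
3. Seat the cotton above the liquid, so that odorant arrives only through the air.
4. Before adopting another volume, compare blank-subtracted peaks in 10 µL steps, each with its own unstimulated wells. Our default has limited support, and diffusion estimates cannot reliably identify a better one.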